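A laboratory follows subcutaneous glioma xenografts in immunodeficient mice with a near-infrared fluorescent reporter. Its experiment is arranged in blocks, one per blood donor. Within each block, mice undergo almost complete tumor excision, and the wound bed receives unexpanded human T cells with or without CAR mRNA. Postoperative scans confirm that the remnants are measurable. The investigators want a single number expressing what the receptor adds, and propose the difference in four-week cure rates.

Let b be the fraction cured by T cells alone. Since cures cannot exceed 100%, the receptor adds at most 1 − b. Here b can reach 0.8–1.0, leaving twenty percentage points or less. However, mRNA acts early, whereas background regression starts around day 8. Therefore scan on days 2, 4, 6 and 8, calculate log(fluorescence/postoperative fluorescence), and make the within-donor CAR-minus-control difference primary. About five days of expansion may lower b. These values have limited support, so confirm the window beforehand, particularly with unexpanded cells or single doses.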